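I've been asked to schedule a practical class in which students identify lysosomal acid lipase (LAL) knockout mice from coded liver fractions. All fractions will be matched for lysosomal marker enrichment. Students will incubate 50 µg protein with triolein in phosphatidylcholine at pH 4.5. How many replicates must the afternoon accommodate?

Fatty knockout livers fractionate poorly, but matching enrichment covers that worry. I'm more struck by one purified lipid replacing the enzyme's whole working surface. Proteins often rely on their surroundings to hold them in a productive position. Bcl-xL can stop inhibiting a calcium channel when its membrane anchor is removed, possibly for that reason.

Here, poorly supported LAL would pull the normal samples down towards the background of other acid lipases. Students could be left guessing, however many tubes they ran.

LAL requires negatively charged phospholipids to work fully, and phosphatidylcholine alone can make knockouts look entirely normal. That recipe belongs in a class on the other lipases. I'll rehearse with 300 µM triolein and 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), with and without 20 µM Lalistat 2 to block LAL. Then I'll set replicates from the gap and scatter in inhibitor-sensitive activity.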